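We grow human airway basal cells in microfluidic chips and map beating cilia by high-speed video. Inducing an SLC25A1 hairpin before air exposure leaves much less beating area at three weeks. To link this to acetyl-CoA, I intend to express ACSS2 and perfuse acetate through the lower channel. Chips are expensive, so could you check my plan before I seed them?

Give those chips to a citrate rescue first. Although ACSS2 increases total acetyl-CoA, combining it with acetate will probably reduce ciliation further, possibly because it feeds a different pool from ACLY.

Express SLC13A5 so that citrate can enter, perfuse with or without citrate, and confirm that intracellular levels climb. Expect partial recovery only when citrate is supplied. Back up the videos with cilia staining and FOXJ1 mRNA.

With any spare chips, vary ACSS2 and acetate independently in control and knockdown cells, because the overexpression itself might be harmful.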